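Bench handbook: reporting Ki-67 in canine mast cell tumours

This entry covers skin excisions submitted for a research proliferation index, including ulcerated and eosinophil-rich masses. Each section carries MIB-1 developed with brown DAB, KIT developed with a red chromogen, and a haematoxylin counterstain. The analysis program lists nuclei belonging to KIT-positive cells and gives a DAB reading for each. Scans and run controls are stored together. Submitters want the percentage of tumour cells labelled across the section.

A rushed report that dismissed pale brown nuclei as eosinophils would understate proliferation in these sections. That concern belongs to software that counts every cell type together. Weak, nonspecific granulocyte staining can then raise the score, and strongly stained nuclei per mm² may be a better measure. Here, a nucleus is listed only if its cell stains for KIT. Granulocytes are already left out of both numerator and denominator, so use the ordinary labelling index.

1. Review the run controls. Both markers must have worked, and the negative control must be clean, because the result depends on both cell identity and nuclear labelling.

2. Draw around the whole tumour. Leave out ulcerated surface, epidermis, adnexa, large vessels and lymphoid aggregates, so that the count represents intact tumour.

3. View the cell detections in several fields, including a crowded one. Each listed nucleus should belong to a red-stained mast cell. This routine check catches merged nuclei and misplaced cell boundaries.

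4. Set a single DAB threshold just above background, and hold it constant within the run. Accept pale and dark nuclear staining alike, because cycling tumour cells contain differing amounts of Ki-67.

5. Calculate the index as 100 × cells positive for both KIT and Ki-67 / all KIT-positive cells. Apply no adjustment for eosinophil numbers, since those cells contribute to neither count.

6. Count a few fields by eye and compare them with the program's counts for the same fields. Resolve any consistent disagreement before releasing the result, as it may indicate a faulty threshold or detection setting.

7. Report the percentage, the number of cells counted and the threshold. State that the value covers the whole section, because prognostic cutoffs developed for manual hotspots do not apply to it.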